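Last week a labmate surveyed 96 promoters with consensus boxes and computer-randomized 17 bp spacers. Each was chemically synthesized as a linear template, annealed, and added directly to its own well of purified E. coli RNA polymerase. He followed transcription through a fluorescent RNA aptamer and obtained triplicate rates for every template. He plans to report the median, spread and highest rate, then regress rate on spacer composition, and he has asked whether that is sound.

His plan is sound. Promoters this close to optimal cause trouble when they must be propagated in cells before measurement. The strongest may then prevent colony growth, even with little translation, leaving a lowered ceiling and a surplus of motifs that reduce transcription. In that setting, one compares colony yields and sequences against weak and promoterless libraries.

Here the templates went straight from chemical synthesis into the reaction, and all were measured. No variant had to be tolerated by a cell to enter the data, so those cloning controls would have nothing to detect.

He should subtract the no-template background, take slopes over the linear portion of each trace, normalize for template amount, and average the replicates. He can then give the median and quantiles, bootstrapping across templates for uncertainty. The regression should use only a few features and be checked on held-out templates. His highest rate is the best of 96 under these reaction conditions, and testing more spacers is a perfectly reasonable way to look for a better one.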